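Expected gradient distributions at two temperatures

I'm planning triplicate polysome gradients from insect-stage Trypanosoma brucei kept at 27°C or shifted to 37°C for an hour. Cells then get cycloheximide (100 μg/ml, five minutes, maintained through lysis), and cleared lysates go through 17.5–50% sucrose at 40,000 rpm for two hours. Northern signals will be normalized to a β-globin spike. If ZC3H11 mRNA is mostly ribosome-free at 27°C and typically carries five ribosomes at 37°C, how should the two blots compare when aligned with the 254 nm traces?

Let's sketch each trace from the top: free material, 40S, 60S, 80S, then successive polysome peaks. The trace mostly reports ribosomal RNA, while the blot follows one message, so the two need not shift together.

Could cycloheximide set the message's position? It arrests elongation while allowing some initiation, so an extra ribosome can load at the start codon. But that stalled ribosome obstructs further loading. We might move some free message into the 80S region, whereas building a five-ribosome polysome would take repeated initiation and substantial elongation. At 100 μg/ml that is unlikely, especially on a message that barely initiates at 27°C.

What else differs between our samples? Warming could change ZC3H11 abundance or reduce bulk polysomes somewhat. An equal β-globin spike in each fraction corrects recovery and loading, but it won't cancel an abundance change. We handle that by expressing each corrected fraction as a percentage of its gradient's total, and aligning each blot with its own trace.

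So at 27°C we expect most signal in the light fractions, above the 80S peak, possibly overlapping the subunits because a long, protein-coated mRNA sediments appreciably without ribosomes. At 37°C we expect it to move well into the polysomes, centred near the five-ribosome peak, counting 80S as one, and spreading across neighbouring fractions. The light fractions should lose a corresponding share, even if the bulk trace changes little or shows slightly fewer polysomes.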